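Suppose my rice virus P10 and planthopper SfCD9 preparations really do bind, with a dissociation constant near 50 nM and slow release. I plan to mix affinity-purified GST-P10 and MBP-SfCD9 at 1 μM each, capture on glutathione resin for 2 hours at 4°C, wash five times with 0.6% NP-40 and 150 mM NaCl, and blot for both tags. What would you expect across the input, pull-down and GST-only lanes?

At 1 μM each and a dissociation constant of 50 nM, about 80% of each protein should be in complex, assuming fully active preparations and one-to-one binding.

If the experiment failed despite good inputs, captured bait and a clean GST-only lane, the unseen step would be washing, since none of those controls shows prey leaving the bait. Erasing the signal would require many dissociation half-lives or disruption by detergent. Release is slow, however, and cold NP-40 with 150 mM NaCl is mild. Even 90% loss would leave a readily blotted band.

A misleading positive could instead arise from P10 binding the MBP tag or trapping aggregated tetraspanin, which GST alone might not reveal. MBP is usually fairly inert and aids solubility, and indiscriminate aggregates would tend to appear with GST too. With real binding assumed, neither is likely to dominate, although an MBP-only lane would document tag independence.

The inputs should therefore show MBP-SfCD9 in both mixtures, alongside GST-P10 or GST. The GST-P10 pull-down should show a strong anti-GST band and a clear anti-MBP band at the SfCD9 fusion size. The GST-only pull-down should show GST near 26 kDa, with little or no MBP-SfCD9.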